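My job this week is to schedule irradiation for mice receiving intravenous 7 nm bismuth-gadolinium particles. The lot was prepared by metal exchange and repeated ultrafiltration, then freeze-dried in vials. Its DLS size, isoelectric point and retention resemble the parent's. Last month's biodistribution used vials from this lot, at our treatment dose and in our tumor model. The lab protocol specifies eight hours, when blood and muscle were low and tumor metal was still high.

An interval like this comes from sampling animals over time and finding when the tumor holds metal after blood and nearby tissue have lost it. It belongs to the material that was injected. Trouble arises when someone subsequently reprocesses particles near the kidney's filtration limit and carries the timing over because DLS looks unchanged. A small, unseen size increase can then delay clearance.

Here, the exchange and ultrafiltration came before the biodistribution. Those animals received the very lot I will use, at the same dose and with the same tumors. Whatever processing did to the size is already reflected in the eight hours, and nothing depends on resemblance to the parent. Further sizing or another animal time course would answer no open question.

I'll keep the protocol's interval. I will reconstitute the vials as usual, do our routine quality check and stagger injections so that each mouse reaches the irradiator eight hours after dosing. Vehicle controls will follow the same timetable, and I'll record the actual times.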